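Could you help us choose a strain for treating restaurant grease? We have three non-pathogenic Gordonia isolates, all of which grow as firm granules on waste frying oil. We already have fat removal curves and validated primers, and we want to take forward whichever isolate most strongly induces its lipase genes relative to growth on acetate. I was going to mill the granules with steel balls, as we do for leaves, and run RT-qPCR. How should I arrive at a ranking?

Your ranking depends first on getting intact RNA from every isolate. Steel balls usually give poor RNA from Gordonia, so you could end up ranking extraction damage. Despite their waxy walls, these cells open reliably with enough lysozyme.

1. Take about 10 mg of wet biomass. Wash granules with 500 µL of 0.1% Tween 80, then 500 µL of 0.5% NaCl, and drain completely.
2. Digest in 100 µL of 40 mg/mL lysozyme, without detergent, for a full hour at 37 °C. This step matters most.
3. Continue with a silica kit's lysis buffer and column. Substituting TRIzol generally loses integrity.
4. Apply DNase, confirm distinct ribosomal bands and run controls lacking reverse transcriptase.
5. Normalize to stable reference genes, calculate each isolate's induction over acetate from at least three cultures, and weigh that alongside fat removal.

Try all three isolates on both substrates first, as the procedure has had little independent testing. Expression could also drift during digestion, so check any close ranking against cells stabilized at harvest.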